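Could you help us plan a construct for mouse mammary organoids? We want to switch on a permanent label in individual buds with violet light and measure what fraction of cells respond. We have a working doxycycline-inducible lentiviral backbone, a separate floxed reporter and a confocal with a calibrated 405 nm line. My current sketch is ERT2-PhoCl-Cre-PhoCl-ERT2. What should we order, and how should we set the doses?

Order Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with nothing on its N-terminus and a glycine-serine linker of about seven residues.

Your sketch can photoconvert in stable cells yet leave the reporter off. It requires two cleavages per enzyme, which may release too little, although the cause is unsettled and an intact Cre N-terminus may also matter. With tandem anchors, a single cleavage removes both, and retention is better than with one ERT2.

1. Transduce the cells and verify that both ERT2 copies integrated, because lentiviral delivery can delete repeats.
2. Induce and sort into dim and bright green populations. Introduce the reporter only afterwards, so that this induction cannot switch it.
3. Titrate a 24-hour doxycycline pulse around 50 nM, then wash it out. Favour low expression, since extra protein also raises recombination in the dark.
4. Illuminate promptly, as the fusion is gone in about a day. Begin with three 30-second pulses of 405 nm light at 0.5 mW/mm², spaced four hours apart. Image immediately when adjusting exposure, because the red signal fades within minutes.
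5. After five to six days, measure the switched fraction in untreated, light-only, doxycycline-only and doubly treated organoids.
6. Calculate (doubly treated − untreated)/(doxycycline-only − untreated). Take the highest ratio that still labels enough cells, and expect some background.
7. If nothing switches, test the reporter with constitutive Cre, then blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion near 137 kDa indicates leak, whereas a smaller nuclear band after light indicates release.

Support for this layout is still limited, and yours might work at other expression levels. Retune for mammary tissue and let the reporter decide, since neither red fluorescence nor tamoxifen-driven nuclear entry proves recombination.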